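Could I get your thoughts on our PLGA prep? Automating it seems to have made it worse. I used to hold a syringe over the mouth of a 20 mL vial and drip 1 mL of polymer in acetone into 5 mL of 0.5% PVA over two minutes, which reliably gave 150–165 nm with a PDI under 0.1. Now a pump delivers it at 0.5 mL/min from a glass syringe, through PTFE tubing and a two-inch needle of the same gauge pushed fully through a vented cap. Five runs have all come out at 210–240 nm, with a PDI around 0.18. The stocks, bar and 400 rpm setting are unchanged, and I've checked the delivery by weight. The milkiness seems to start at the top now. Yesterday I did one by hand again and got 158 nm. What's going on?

Most likely you've lost the drop height. A two-inch needle pushed fully into a 20 mL vial ends at or near the liquid, whereas your hand-held drops fell about 4–5 cm and plunged in. Acetone is lighter than water, so when delivered gently it lingers on top and mixes slowly, explaining both the surface milkiness and the larger, broader particles.

I'd work through these in order.

1. Raise the tip to where you held it by hand, clamping it above the open vial, and change nothing else. A return to 150–165 nm confirms the cause.
2. If that only partly helps, check where the drops land. The cap may have centred them over the vortex, where mixing is poor, so aim halfway to the wall and keep the vial centred on the plate.
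3. Look for polymer on the tip. If it has touched the liquid, deposits may be disturbing the drops, so fit a fresh needle, prime the line and compare the drop count with a manual run.

If you need the cap on, use a shorter needle or pull this one back. Should the size remain high, try 600–800 rpm, stopping short of foaming the PVA. Once it works, record the tip-to-surface distance and slip a tubing spacer over the needle so it always seats at that height.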